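An experiment measures only the gap between its groups. If the control has quietly acquired some of the treatment's effect, that gap narrows, and a real contribution can disappear.

Malaria parasites can be engineered to lose a transport protein when a drug is removed. Even on the drug they may transport poorly while growing well, possibly from incomplete expression. Only comparison with the unmodified parent exposes the shared defect.

In flies, a construct that blocks synaptic release is compared with an inactivated copy. That copy can slightly change neuronal branching itself, possibly through leftover activity, and so mask a subtle effect. Both controls are modified organisms taken for normal ones.

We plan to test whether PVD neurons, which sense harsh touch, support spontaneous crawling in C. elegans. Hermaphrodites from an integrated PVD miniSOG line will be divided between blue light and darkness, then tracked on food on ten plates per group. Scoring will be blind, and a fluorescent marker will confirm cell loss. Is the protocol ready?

This plan also has no unmodified group. Dark carriers correspond to the parasites on their drug and the flies with the inactivated copy. Should they already be slow, PVD's contribution would be underestimated, however thoroughly the cells die.

In the gentle-touch neurons, miniSOG can impair crawling without illumination, so lit and dark siblings may match because both are defective. The mechanism is unknown, results differ among labs, and the effect in PVD is only a suspicion. Add this check before running.

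1. Include background-matched noncarriers, both lit and dark, and a mec-4 mutant to show that slowing is detectable.
2. Leave hermaphrodites undisturbed on food for 30 minutes, then record for 15.
3. Compare dark carriers with dark noncarriers by crawling speed, since touch responses can look nearly normal in slow worms.
4. If carriers are slower, withhold judgement on any null and try independent or lower-expression lines.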